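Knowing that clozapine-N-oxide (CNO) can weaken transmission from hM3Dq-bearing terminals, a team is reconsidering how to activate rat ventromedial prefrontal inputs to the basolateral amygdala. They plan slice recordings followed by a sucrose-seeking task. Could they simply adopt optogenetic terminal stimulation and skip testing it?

They need to test it, because any tool's effect must be extracted from a measured response.

Let B be the baseline current and D the current in CNO. Write D = B × r × n, where r is the receptor's effect and n covers rundown and off-target action. We assume that these factors multiply and that n is equal in both groups, which is why slices are interleaved with matched timing.

Without the receptor, r = 1, so D/B = n. Therefore:

r = (D/B with hM3Dq)/(D/B without it).

Obtain B from five stable minutes and D from the last five in 10 μM CNO. Activation requires r above one, with currents rising only in hM3Dq slices. At this synapse, D/B can instead be near two-thirds, though labs' results disagree and each should check its own.

Switching to light removes the receptor from the equation but does not establish that the chosen stimulation increases pathway output. It may also recruit collaterals. The team should try optogenetics first and validate it before the sucrose task.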